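The amount in a compartment is set by departures as well as arrivals.

Immunologists judge macrophage movement by counting cells in a mouse's inflamed abdominal cavity. Mice with sluggish macrophages can have normal counts, possibly because the cells are slow both to enter and to leave.

Pharmacologists judge a transporter by the uridine that cells contain. Blocking other transporters can unexpectedly raise the reading in control cells, perhaps by shutting uridine in. In each case, an altered exit may distort a measure of entry.

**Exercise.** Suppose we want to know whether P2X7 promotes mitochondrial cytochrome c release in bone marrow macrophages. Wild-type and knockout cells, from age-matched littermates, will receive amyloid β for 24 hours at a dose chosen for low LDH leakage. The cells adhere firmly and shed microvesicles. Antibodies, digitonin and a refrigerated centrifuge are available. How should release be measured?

**Solution.** Released protein enters a space with a possible outlet, and the outlet may vary between groups. Slower emptying can then disguise slower filling. Knockout cytosol could look normal, like the cavity, or overfull, like the blocked cells, and we would wrongly dismiss P2X7.

In amyloid-treated microglia, cytochrome c appears to leave in microvesicles whose loading depends on P2X7, shrinking or reversing cytosolic differences. In macrophages this is only a suspicion, so test it. However low LDH is, clear the medium at 800 × g for 10 minutes, pellet vesicles at 10,000 × g for about 30, and blot their cytochrome c. Unequal export should show as unequal cargo per cell. Compare genotypes by percentage loss of VDAC-normalised mitochondrial cytochrome c, each against its own untreated control.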